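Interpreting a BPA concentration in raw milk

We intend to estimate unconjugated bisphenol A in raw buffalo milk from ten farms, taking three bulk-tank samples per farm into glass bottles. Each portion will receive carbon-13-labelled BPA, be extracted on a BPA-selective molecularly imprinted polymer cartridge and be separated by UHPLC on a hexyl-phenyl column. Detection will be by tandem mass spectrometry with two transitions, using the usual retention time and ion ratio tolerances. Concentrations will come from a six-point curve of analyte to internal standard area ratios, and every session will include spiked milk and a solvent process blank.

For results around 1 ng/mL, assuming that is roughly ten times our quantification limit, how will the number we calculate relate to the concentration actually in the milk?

The labelled BPA behaves almost identically to native BPA, so once it has mixed with the milk, losses on the cartridge and ion suppression affect both in the same proportion and cancel in the area ratio. Glass bottles limit contamination, and the process blank will reveal any laboratory background.

Could a natural milk component survive clean-up and be counted as BPA? It would have to be retained by the imprinted polymer, elute at BPA's retention time, share its precursor mass and give both product ions in the right proportion. That combination is very unlikely. An interference large enough to matter in one transition would disturb the ion ratio, and small baseline signals contribute little at ten times the quantification limit.

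Your calculated value should therefore closely estimate the unconjugated BPA in the sampled milk, with no further recovery correction. As a rough guide, a result of 1 ng/mL means about 0.8 to 1.2 ng/mL, with your spiked samples defining the actual uncertainty.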